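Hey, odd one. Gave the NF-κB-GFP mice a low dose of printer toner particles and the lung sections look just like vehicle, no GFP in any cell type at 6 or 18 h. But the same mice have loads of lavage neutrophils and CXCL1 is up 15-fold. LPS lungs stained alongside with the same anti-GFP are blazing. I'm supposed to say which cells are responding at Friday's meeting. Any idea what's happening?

My best bet is that the response is below the reporter's detection limit. Mild particle exposure can inflame the lung without visible GFP, and LPS only shows that you can detect strong activation, so blank sections rule out no cell type.

Let qPCR on purified populations decide. Dose fresh mice (wild type is fine) with toner, vehicle or LPS, and sort epithelium, macrophages and endothelium at 6 and 12 h. Keep neutrophils out, as they can mimic macrophage activation. Responders show several targets, such as Cxcl1, Cxcl5, Tnf and Nfkbia, rising over the same population from vehicle mice.

For Friday, try RNAscope for Cxcl1 and Nfkbia on spare 6 h sections, alongside vehicle and LPS. Pair Cxcl1 with Scgb1a1 for club cells, Sftpc for type II cells and Cd68 for macrophages. It takes about two days with probes in hand.

- If both transcripts rise, you have likely responders, regardless of GFP.
- If signal is confined to a few foci, deposition may be patchy. Find the black toner in brightfield and check there at several levels. Probe any cytospins too, since lavage removes particle-laden macrophages.
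- If neither rises, you may have missed the peak. Add a 1 to 2 h harvest for nuclear p65 staining and qPCR.

Without probes, try tyramide amplification of the GFP stain, treating vehicle sections identically, though it may stay blank.

On Friday, I'd say that toner causes clear neutrophilic inflammation, but the reporter hasn't identified the source. Epithelium and alveolar macrophages are the leading candidates, though macrophages can fill with particles without responding.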